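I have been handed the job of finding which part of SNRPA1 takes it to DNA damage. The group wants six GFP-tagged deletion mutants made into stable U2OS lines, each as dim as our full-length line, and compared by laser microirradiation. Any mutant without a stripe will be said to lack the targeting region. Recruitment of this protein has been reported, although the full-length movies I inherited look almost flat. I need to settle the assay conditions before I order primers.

I should first image the full-length line after an hour of vehicle, 50 μM DRB or 100 nM spliceostatin A, alongside transient transfectants two to four times brighter. At low expression, most SNRPA1 may be busy splicing and unable to relocate, so even mutants with intact targeting would look negative. Blocking transcription or splicing can release protein, and extra expression supplies a surplus. If all three reveal stripes, I will compare mutants under one such condition at matched brightness. That will map the ability to bind damage, without proving that endogenous SNRPA1 normally accumulates.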